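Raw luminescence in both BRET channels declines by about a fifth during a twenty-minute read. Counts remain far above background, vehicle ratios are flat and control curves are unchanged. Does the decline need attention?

No, that sounds like normal substrate consumption and decay. Both channels fall together, so the change cancels in the ratio, as your flat vehicle ratios and unchanged control curves confirm. There's no need to add more substrate or change the protocol.

Keep the interval between substrate addition and reading consistent, and compare treatments with vehicle at the same time point. I'd only revisit it if you extend the read until counts approach background, or the ratios become noisy or start drifting.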